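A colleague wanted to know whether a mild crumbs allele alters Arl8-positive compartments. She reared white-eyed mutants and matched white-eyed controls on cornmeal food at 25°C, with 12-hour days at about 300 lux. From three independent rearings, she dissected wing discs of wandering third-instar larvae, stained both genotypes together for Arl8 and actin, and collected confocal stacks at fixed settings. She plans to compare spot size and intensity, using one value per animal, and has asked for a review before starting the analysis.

Her rearing conditions are suitable, and she can analyse the stacks she has. Dim housing is a concern when this allele is studied in adult photoreceptors. There, the early Arl8 change depends on light and vitamin A, probably because rhodopsin turnover loads the degradative pathway, and the assay calls for 12-hour days at 2,100–2,500 lux with dark nights. Her samples are larval wing discs. They have no rhabdomeres and none of that light-driven rhodopsin load, so there is no reason to repeat the work under brighter lamps.

The ordinary analysis applies.

1. Code the file names so that genotype is hidden during measurement.
2. Exclude torn or folded discs and saturated stacks, using criteria written down beforehand.
3. Use the actin channel to outline the same region of each disc, such as the wing pouch. Sample comparable depths, because compartments may be unevenly distributed between the apical and basal sides of the epithelium.
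4. Choose one background correction and one spot-detection rule. Check them by eye on several coded images, then apply them unchanged to every stack. Segment in three dimensions, or space the slices widely enough to avoid measuring a compartment twice.
5. Calculate mean spot size and intensity, combining stacks and discs from the same larva into one value for each measure.
6. Divide each value by the control mean from the same rearing and staining batch.
7. Decode the files and compare genotypes with batch accounted for. Plot individual larvae, report the differences with confidence intervals, and check whether the three rearings agree.

She can read the outcome in the usual way. Similar values with narrow intervals would argue against a substantial change in wing discs under these conditions. A consistent difference would show altered Arl8 compartments, although a claim about impaired degradation would need a functional assay.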